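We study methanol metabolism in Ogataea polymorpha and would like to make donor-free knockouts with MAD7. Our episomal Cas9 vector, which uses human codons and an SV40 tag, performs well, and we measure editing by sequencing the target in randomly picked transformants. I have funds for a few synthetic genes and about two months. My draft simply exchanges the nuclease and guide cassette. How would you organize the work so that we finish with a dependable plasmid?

Most people would carry the Cas9 design straight over, but a nuclear localization signal that suits one nuclease can fail with another. In Komagataella phaffii, SV40 usually leaves human-codon MAD7 barely effective, while that yeast's Set7 signal typically works far better. Editing with Set7 also varies severalfold among human codon optimizations. These rankings may not hold in Ogataea, so test signal and gene as pairs.

1. Obtain two or three MAD7 coding sequences, including an exact copy of one validated with Set7 in K. phaffii if possible. Prohibit vendor reoptimization.
2. Fuse each in frame to either the K. phaffii Set7 signal or SV40, placing the stop codon after the signal. Hold the promoter and backbone constant.
3. Test every pair with the same few guides against an easily scored gene. Score 40–70 random colonies each, and sequence several.
4. Count transformants against empty vector, since a shortage suggests toxicity.

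Keep the pair that combines good editing with adequate colony yield. If you later change either member, measure again, and still try several guides for each new gene.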